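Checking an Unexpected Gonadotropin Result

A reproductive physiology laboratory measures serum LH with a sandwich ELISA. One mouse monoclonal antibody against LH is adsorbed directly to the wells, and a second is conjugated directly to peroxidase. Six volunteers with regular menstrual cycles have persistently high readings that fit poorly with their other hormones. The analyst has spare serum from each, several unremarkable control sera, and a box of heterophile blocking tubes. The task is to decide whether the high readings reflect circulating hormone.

The choice of test begins with the reagent list. Blocking tubes contain mouse antibodies, so they call for caution when an assay includes an anti-mouse component. On the Beckman Access/DxI LH assay, whose particles carry goat anti-mouse complexes, they can cause large, sporadic false increases, probably through that interaction. In this ELISA, the capture antibody sits directly on the plastic and the detector carries its own label. There is no anti-mouse reagent for the blocker to engage, and the conventional procedure is appropriate.

1. Divide each volunteer's serum and each control into two portions.
2. Incubate one portion in a blocking tube, using the specified volume and time. Hold the other in a plain tube under the same conditions.
3. Assay both in replicate on one plate, so that differences between plates cannot imitate a treatment effect.
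4. Estimate the coefficient of variation (CV) from replicates at similar concentrations. Two single measurements must differ by about 2.8 × CV to exceed ordinary imprecision. A CV of 7% therefore gives a limit near 20%.
5. Calculate the percentage change as 100 × (treated − untreated) / untreated.
6. Confirm that the controls stay within the limit, as in any blocking experiment, and then interpret each volunteer's result.

A clear decrease supports heterophile interference. Antibodies in the serum were bridging the two reagent antibodies without LH, and the blocker has interrupted that bridge. The original reading should be marked unreliable. Because blocking may be incomplete, the remaining signal is not necessarily an exact measure of the hormone.

An unchanged reading means that this blocker has revealed no interference. The elevation may be real, or it may come from an interferent that the product does not neutralize. If it remains physiologically implausible, serial dilution or measurement by another method is the usual next step.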